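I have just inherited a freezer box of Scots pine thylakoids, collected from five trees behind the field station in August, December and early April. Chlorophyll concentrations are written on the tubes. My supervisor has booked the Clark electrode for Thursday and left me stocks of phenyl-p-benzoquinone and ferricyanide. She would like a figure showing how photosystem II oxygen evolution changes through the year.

If I simply used air-saturated buffer, my figure would exaggerate the winter decline, and April might come out negative. These membranes take up oxygen when lit, more so after cold acclimation, even with both acceptors present. August could bend downward within the minute too. A dark baseline won't capture any of that.

So I need to take the oxygen away. I'll calibrate, load buffer with 250 µM quinone and 500 µM ferricyanide, close up and bubble nitrogen to zero. Then I'll add thylakoids in the dark. They will bring in oxygen, so I must keep the gas running until I see zero again, probably 8–10 seconds. After that I'll stop the gas, seal without bubbles and straight away illuminate for 60 seconds. Every tube gets the same handling.

Evolved oxygen can restart uptake, so I'll fit early. My rate, in µmol O₂/mg chlorophyll/hour, is drift-corrected slope (nmol/mL/min) × mL × 60 ÷ µg chlorophyll. I'll plot it with the one-minute yield and call both net. The supporting evidence is slim, so I'll check whether matched aliquots read lower in air.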